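Seeing bacteria burst after lysozyme treatment, a hurried biochemist might declare their walls digested. Yet large complexes purified from such cells can be swamped by wall-binding proteins, probably tethered to scraps that the enzyme never reached. Digesting after the wall has been exposed can give a cleaner preparation.

Antibiotic hunters face a related trap. Glowing indicator bacteria embedded in agar can stay alight at the edge of a well, probably beyond the drug's reach, and a real producer gets discarded. In each case, a potent agent apparently treats only the accessible portion.

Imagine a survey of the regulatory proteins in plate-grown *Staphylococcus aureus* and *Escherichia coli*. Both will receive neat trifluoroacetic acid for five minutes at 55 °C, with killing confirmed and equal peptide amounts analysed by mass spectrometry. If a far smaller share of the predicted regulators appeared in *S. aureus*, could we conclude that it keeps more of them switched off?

The comparison sends one reagent against two very different enclosures, so unequal access could masquerade as biology. The acid corresponds to the enzyme or antibiotic, and the thick staphylococcal wall is the plausible, though unproven, obstruction. Active regulators could be written off as silent.

Indeed, the acid rivals bead-beating in *E. coli* but gives about 65% fewer peptides than beads in *S. aureus*. Dead cells and normal protein yields offer no warning. No such conclusion stands until lysis has been validated by peptide identifications in that species.

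Prepare acid-treated and bead-beaten triplicates from one *S. aureus* culture. For the latter, use buffered 8 M urea and 0.1 mm silica, with three 45-second cycles at 6.5 m/s. Keep loads and acquisition identical, and stop the software from transferring identifications between runs. If beads give the expected gain, repeat the survey with both species bead-beaten.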